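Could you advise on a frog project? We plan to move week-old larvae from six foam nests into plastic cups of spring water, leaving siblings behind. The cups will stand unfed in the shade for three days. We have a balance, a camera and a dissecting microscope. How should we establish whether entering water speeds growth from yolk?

Your comparison assumes that a resource is missing because you haven't provided it. Surroundings often offer a replacement, which conceals the shortage. Bacteria deprived of manganese, for instance, can be rescued by iron, possibly because their enzymes can use either.

Your cups could offer biofilm in place of tadpole food, making growth from yolk look faster than it is. Even in clear water, larvae can have filled guts and feces within two days, while siblings in foam remain yolk-laden. Whether this adds much growth is unknown.

Start with the microscope. Sample at transfer and at matched ages from the first day, photograph both groups' bellies, and score yolk, foreign contents and feces separately. Attribute a size advantage to yolk only if it precedes ingestion.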